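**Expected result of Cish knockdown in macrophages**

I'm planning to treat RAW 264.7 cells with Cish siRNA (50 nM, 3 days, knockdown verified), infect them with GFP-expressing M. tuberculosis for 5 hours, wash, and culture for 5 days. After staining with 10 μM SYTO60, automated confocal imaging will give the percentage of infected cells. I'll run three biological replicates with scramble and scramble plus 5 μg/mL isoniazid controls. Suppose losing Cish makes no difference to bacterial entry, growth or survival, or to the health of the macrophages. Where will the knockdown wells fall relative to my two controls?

GFP scoring does not strictly count living bacteria, since recently killed ones can remain fluorescent. To separate knockdown from scramble, though, that error would have to differ between them. Both receive the same strain, stain and analysis, and you have supposed that entry, growth, survival and macrophage health are identical, so any error is shared. Isoniazid suppresses replication and spread to neighbouring cells over the five days, lowering the percentage infected, although lingering fluorescence may keep it above zero.

The knockdown wells should therefore match the scramble wells within replicate scatter, and both should lie clearly above the scramble plus isoniazid wells.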